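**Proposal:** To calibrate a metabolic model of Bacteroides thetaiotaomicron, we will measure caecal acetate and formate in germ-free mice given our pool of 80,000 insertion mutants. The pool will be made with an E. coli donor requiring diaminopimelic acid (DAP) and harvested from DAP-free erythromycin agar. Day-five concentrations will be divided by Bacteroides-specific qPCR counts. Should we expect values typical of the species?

**Review:** Most readers will fear that mutants misrepresent the wild type, but in so diverse a pool, sampled so early, any given gene should be intact in most cells.

I am more troubled that the numerator includes every organism present, while the denominator counts one. An organism used in manufacture can slip through a lone removal step, flourish where it has no rivals, and have its activity booked to another.

Your donor is such an organism, since erythromycin won't stop it. E. coli both makes and consumes these acids, so the calibration could be too high or too low.

Donor cells can survive DAP-free selection and reach the mice, perhaps by feeding on neighbours, and Bacteroides primers cannot reveal them. Please spread the final gavage culture on aerobic plates with and without DAP, and counterselect by an independent means if donor grows. Whatever the plates show, profile caecal DNA by shotgun sequencing, with blanks, germ-free samples and a donor spike. Confirm any E. coli by donor markers and culture. If it is confirmed, take the model's values from new mice given pure wild type or a verified donor-free pool.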